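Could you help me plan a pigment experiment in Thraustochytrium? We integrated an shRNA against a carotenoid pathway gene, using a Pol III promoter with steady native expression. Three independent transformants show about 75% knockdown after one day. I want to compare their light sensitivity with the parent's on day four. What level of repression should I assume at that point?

Most people would carry the 75% forward because the cassette is integrated and the promoter is steady. In the related Schizochytrium, however, silencing weakens during culture despite both features. A possible reason is its lack of RNA-dependent RNA polymerase (RdRP), which amplifies the silencing signal. Supplying one recovers roughly 20% at 96 h, so a provisional forecast there subtracts 20 points from early knockdown or divides it by 1.2. That discount is indirect, and your species needs its own time course before you use any such number.

1. Check whether your strain has a native or introduced RdRP. If it has neither, plan for weaker repression on day four.
2. Sample all three transformants and the parent at 24, 60 and 96 h.
3. At each age, calculate knockdown as 1 − (normalised target mRNA in the transformant ÷ that in the parent).
4. Interpret light sensitivity using the 96 h value.
5. If too little repression remains, compare the same construct with and without an added RdRP across all four days.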